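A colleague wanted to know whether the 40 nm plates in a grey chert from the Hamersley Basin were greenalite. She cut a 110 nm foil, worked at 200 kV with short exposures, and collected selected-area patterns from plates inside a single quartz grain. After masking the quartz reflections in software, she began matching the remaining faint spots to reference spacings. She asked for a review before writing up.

Masking leaves spots produced by double diffraction through plate and host, so she should remove the quartz diffraction at the microscope. At 200–300 kV, quartz turns amorphous sooner than greenalite or siderite. She should irradiate the whole selected area, without fully focusing, until the quartz spots become a halo near 4 Å. The doubly diffracted spots will disappear too. She can then record edge-on plates, accepting greenalite only where the roughly 23 Å superlattice accompanies the 7.2 Å basal spacing. No dose threshold is established, so she should practise on a spare plate.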